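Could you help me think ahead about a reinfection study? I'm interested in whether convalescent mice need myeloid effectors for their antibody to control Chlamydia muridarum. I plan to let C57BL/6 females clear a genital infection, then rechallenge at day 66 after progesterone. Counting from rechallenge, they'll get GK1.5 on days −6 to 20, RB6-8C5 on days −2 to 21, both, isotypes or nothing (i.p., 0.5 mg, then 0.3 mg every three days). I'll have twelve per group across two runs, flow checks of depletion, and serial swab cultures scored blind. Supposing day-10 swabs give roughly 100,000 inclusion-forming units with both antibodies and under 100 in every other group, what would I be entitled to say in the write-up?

I'll start with what each injection does besides its intended job. RB6-8C5 recognises Ly6C as well as Ly6G, so it can remove inflammatory monocytes, plasmacytoid dendritic cells and some memory CD8 T cells along with neutrophils. That prevents me from naming neutrophils specifically. Lost CD8 cells are an unlikely explanation for a thousandfold effect, though, because they contribute little to resisting genital reinfection in this model.

Could I be removing the antibody itself? GK1.5 takes away help for a recall response, but the GK1.5-only mice share that handicap and stay protected. Some plasma cells carry Ly6C, yet by day 66 plenty of IgG is already circulating, with a half-life of roughly a week. Even stopping all production at day −2 would lower it only about three- to fourfold by day 10, and a complete stop is implausible. I doubt that explains the result, and day-10 serum titres would check it cheaply.

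Both reagents are also foreign rat IgG. Mice with CD4 cells can make anti-rat antibodies, whereas GK1.5 suppresses that response, so Gr-1 depletion may last better in the combined group. I would therefore want flow data around day 10. Any rebound would weaken the claim that Gr-1 cells are dispensable when CD4 cells are present, but would leave the key comparison, both antibodies against GK1.5 alone, intact. Progesterone and swabbing are shared by all groups.

With depletion confirmed, I could write that convalescent mice lacking CD4 T cells need Gr-1-positive cells, most probably myeloid effectors, to control reinfection, and that losing them raises day-10 shedding at least about a thousandfold. Since CD4-independent protection here is known to be antibody-mediated, this supports antibody working through those cells. Showing that directly would take immune serum transfer with depletion, and attributing it to neutrophils would take a Ly6G-specific reagent such as 1A8.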